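An enzymologist would naturally assume that changing serine to alanine merely removes a phosphorylation site. At one position in phospholipase D1, it reportedly eliminates resting activity too, for unknown reasons. The dead enzyme cannot respond to stimulation, so phosphorylation looks all-important.

Antibody mappers likewise expect that restoring one sugar on HIV's envelope will exclude only antibodies to the bare patch. The mutation also excludes those binding next door, inflating the patch's share. Both tools are less selective than their users suppose.

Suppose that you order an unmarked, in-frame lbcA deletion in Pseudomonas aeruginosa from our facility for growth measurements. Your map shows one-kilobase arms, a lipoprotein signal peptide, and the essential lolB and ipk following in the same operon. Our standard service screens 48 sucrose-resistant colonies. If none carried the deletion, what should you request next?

Your order also counts on selectivity, yet deleted DNA takes with it any signals that nearby genes need. LbcA is the intended loss, and lolB-ipk expression is the possible bystander, like resting activity or the neighboring antibodies. An empty screen could therefore make a dispensable gene seem vital.

Request a marked replacement, since even in-frame deletions can fail ahead of essential genes. At lbcA, the aacC1 gentamicin cassette succeeds where they fail, but only facing downstream. Support comes from a single strain, and the idea that its promoter maintains the neighbors is unproven. Specify that orientation, the cassette's own promoter, no terminator, and untouched translation signals for lolB. We will counterselect with gentamicin and verify loss of the vector and target. Please decline our usual marker excision.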